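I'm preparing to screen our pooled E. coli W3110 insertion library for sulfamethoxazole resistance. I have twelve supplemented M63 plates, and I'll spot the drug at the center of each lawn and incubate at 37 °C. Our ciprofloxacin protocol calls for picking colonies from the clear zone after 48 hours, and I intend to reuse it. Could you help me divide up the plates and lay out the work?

Change the picking day to day seven. Two days suits ciprofloxacin, but sulfamethoxazole-resistant mutants take longer to make colonies within the zone. With the borrowed protocol, you could throw away useful plates believing that they held nothing.

**Day 0:** Spread nine plates with the library and three with W3110 alone. Match the cell density, drug amount and spot position. Put them all at 37 °C in a container that prevents drying.

**Day 2:** Look if you wish, but treat any empty zone as undecided and return every plate to the incubator.

**Day 7:** Count the colonies inside the zones, using the parent plates to judge background, and pick candidates. This endpoint is what experience supports, though it hasn't been tested directly against earlier ones.

**Afterward:** Purify on drug-free agar, where the mutants will grow at their usual pace. Then repeat the diffusion assay with each candidate and the parent, waiting seven days again.

If the library zones are still bare at the end of the screening week, report no resistance detected.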